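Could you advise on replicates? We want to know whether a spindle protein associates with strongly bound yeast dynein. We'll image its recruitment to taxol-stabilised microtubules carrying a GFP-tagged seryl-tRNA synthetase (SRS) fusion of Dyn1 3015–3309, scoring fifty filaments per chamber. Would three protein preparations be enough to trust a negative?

Before counting preparations, consider that a fragment is standing in for one state of a moving machine. When helix alignment determines that state, splicing the helices onto a carrier makes the choice for you, and every replicate inherits it.

Your fragment happens to behave as the weak, 89:82 register. It binds microtubules about ninefold less tightly than a strong-binding graft, and can recruit less partner even at equal coverage. Three preparations could agree on a false negative.

Spend them on the graft instead: Dyn1 3097–3220, joined without linkers between 23 residues of SRS's outgoing helix and 29 of its return helix. Check each preparation for a microtubule Kd near 1 µM. Then titrate it against fixed partner, and plot recruitment against microtubule-bound fusion. Set your replicate number from the scatter in that pilot, and keep 3015–3309 as the weaker comparison.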